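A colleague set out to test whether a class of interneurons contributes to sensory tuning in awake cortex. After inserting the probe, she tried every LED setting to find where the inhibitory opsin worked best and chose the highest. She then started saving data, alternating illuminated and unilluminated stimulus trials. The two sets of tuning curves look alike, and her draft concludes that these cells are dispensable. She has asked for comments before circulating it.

The conclusion should wait, because nothing was saved before the brightest exposures. Heavy suppression of interneurons can wipe out evoked activity and push cortex into irreversible bursting. If these cells normally shape tuning by restraining recurrent activity, disrupting that activity beforehand could hide their role. Alternating trials offers no protection, as the controls inherit the same condition.

We cannot tell whether this happened. The lasting effect comes from one lab, has no known threshold, and is not seen consistently elsewhere. A high LED setting also does not prove strong silencing.

She should therefore report the question as open and repeat the experiment, preferably in unexposed animals. First she should record ongoing activity and reference responses. Next she should increase brief pulses from a dim start, without stimuli, and go no further once spontaneous firing clearly climbs. A working range for 100 × (on − off)/off is 25–100%. Finally, she should confirm that light-off rates, burstiness, and responses match the originals after calibration and at the close. Even then, a null under partial suppression would not exclude a contribution.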